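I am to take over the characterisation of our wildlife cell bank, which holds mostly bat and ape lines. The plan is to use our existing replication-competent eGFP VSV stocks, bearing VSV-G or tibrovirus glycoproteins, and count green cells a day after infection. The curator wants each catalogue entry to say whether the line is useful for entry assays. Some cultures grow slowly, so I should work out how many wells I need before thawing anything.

I need enough cells for every envelope on every line, plus background wells. One VSV-G test is tempting, but bat Tb1 Lu and gorilla RPGor53 cells resist VSV-G while admitting the same core through other envelopes. I would be labelling usable lines useless. Ratios to VSV-G would mislead too, ballooning wherever it barely works. If nothing infects a line well, I can't locate the block, so that entry will read "unresolved". I'll list a line as useful whenever any envelope infects it strongly, and print the plain percentage of green cells for each virus.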